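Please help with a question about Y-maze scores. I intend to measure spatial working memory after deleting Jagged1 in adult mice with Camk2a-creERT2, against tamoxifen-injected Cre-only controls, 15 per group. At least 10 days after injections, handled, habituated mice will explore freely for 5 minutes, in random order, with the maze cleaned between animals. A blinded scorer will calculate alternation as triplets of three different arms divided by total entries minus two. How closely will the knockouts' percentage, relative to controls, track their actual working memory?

The group difference should track spatial working memory reasonably well in direction and rough size. A substantial impairment should lower the knockouts' alternation, while intact memory should leave it near the controls'. Individual scores will be noisy, and the percentage is not a proportional scale of memory.

Mice tend to enter the arm they have visited least recently, which requires remembering their last few choices. Healthy animals typically alternate on roughly 60 to 70% of triplets. A mouse choosing randomly between the two other arms scores 50%, so a fall from 65% to 55% removes about two thirds of the above-chance performance.

The main thing to consider is whether a difference in activity could masquerade as a memory change. Dividing by entries minus two already corrects for the number of opportunities to alternate. Activity would matter if knockouts barely moved, paused much longer between choices or circled persistently, and nothing you describe suggests that. Your entry sequences will show any such pattern, so report total entries alongside alternation. Tamoxifen and Cre exposure are shared by both groups, while cleaning, random order and blind scoring deal with odour trails, testing order and observer bias.

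Precision sets the practical limit. Five minutes usually yields roughly 15 to 30 entries, so one triplet moves a mouse's score by several points. With a between-animal SD of roughly 10 points and 15 mice per group, the 95% confidence interval on the difference will be about ±7.5 points, and you will have about 80% power for an 11-point difference. You should therefore detect a fall most of the way to chance, although you could miss a mild deficit.

Report the difference with its interval, and read a clear reduction as impaired spatial working memory in the knockouts.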